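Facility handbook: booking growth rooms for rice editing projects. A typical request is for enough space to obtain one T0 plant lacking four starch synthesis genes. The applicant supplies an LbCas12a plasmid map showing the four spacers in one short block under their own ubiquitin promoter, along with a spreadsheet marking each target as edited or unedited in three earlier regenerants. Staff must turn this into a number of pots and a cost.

The map shows no ribozymes between the guides. Despite Cas12a's processing ability and the strong promoter, such rice constructs can yield few fully biallelic plants, even with ribozymes at both ends. That yield drives the cost.

1. Recommend recloning before quoting. Tandem hammerhead-crRNA-HDV units in their own strong Pol II cassette can approach complete biallelic editing, but both the individual ribozymes and the separate cassette are needed.
2. Request sequence-confirmed calls of wild type, monoallelic, biallelic or chimeric, because "edited" includes plants that retain working alleles.
3. Book an initial 30 or more independent lines per design, with matching spacers. Three plants reveal only gross failure, and a local check matters because results vary among labs and the guidance rests on limited work at 32 °C.
4. Calculate f, the proportion biallelic at every target, since only those plants can meet the request.
5. For further batches, round ln(0.05)/ln(1-f) upward and multiply by the cost per line. This buys a 95% chance of one such plant, requiring two pots if f is 0.8 but 29 if it is 0.1.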